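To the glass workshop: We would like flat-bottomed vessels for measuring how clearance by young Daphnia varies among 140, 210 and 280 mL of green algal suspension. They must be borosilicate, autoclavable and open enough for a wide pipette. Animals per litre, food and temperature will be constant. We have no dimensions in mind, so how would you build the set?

We could cut all three from one tube, but then each size would have different proportions. With live swimmers inside, proportions can become a treatment of their own.

In your case, the largest volume would be the deepest, and Daphnia clear less in relatively deep water, probably through slower swimming and fewer food encounters. Giving all three one depth would generally favour the widest instead. We could hand you a falling or a rising curve just by our choice of glass.

We therefore suggest fixing water depth at half the internal diameter. In order of volume, the bores would be 7.1, 8.1 and 8.9 cm, filled to about 3.5, 4.1 and 4.5 cm. This design is reasoned rather than proven, as absolute depth still varies. If funds allow, order a second set at a ratio of 0.8 and test whether the volume trend is the same in both.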